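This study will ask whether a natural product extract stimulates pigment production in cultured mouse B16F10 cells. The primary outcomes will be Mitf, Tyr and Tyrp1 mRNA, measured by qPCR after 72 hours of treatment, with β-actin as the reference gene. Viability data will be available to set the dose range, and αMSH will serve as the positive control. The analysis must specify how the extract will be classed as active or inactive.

Unchanged Mitf, Tyr and Tyrp1 mRNA in B16F10 monoculture can come from an extract that does stimulate melanogenesis, even when the positive control responds. The same extract can raise all three when given with an otherwise inactive dose of αMSH, a step called priming, or when keratinocytes are present. Because this is known for just one formulation, we will check whether ours behaves that way.

**Conditions.** Cells will be treated in phenol red-free DMEM with 10% FBS. The five arms will be vehicle, 0.2 nM αMSH, extract near its non-toxic limit, that extract dose plus 0.2 nM αMSH, and 20 nM αMSH.

**Calculation.** At 72 hours, ΔCt will be target Ct minus β-actin Ct, and fold change will be 2^(−ΔΔCt). The combination will be compared with 0.2 nM αMSH alone, and the other arms with vehicle.

**Decisions.** We will apply these rules in order.

1. If 20 nM αMSH fails to raise Mitf and Tyr, we will fix the assay. Tyrp1 need not rise.
2. If 0.2 nM αMSH acts alone, we will lower it and repeat.
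3. If the extract acts alone, we will proceed without priming.
4. If only the combination acts, we will continue with priming and report "active with priming".
5. Otherwise, we will try co-culture.

**Co-culture.** We will seed 1 × 10^6 HaCaT keratinocytes per well of a six-well plate and add 2 × 10^5 B16F10 cells after 24 hours. Treatment, including the top dose and without αMSH, will follow 12 hours later. Target and reference primers must not amplify human transcripts.

**Confirmation.** At 3–5 days, we will read medium at 405 nm, subtracting extract blanks. Pellets will be dissolved in 1 N NaOH with 10% DMSO at 80°C for two hours, read likewise and normalized to protein.

We will class the extract as inactive on these transcripts only if they stay flat alone, with priming and in co-culture.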